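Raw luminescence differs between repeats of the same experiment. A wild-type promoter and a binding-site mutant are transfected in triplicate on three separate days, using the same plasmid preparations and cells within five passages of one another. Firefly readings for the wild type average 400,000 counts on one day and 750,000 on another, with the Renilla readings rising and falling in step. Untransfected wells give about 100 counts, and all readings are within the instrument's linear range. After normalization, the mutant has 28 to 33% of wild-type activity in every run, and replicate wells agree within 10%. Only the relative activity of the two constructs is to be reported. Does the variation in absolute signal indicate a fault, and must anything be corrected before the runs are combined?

No, this does not indicate a fault, and nothing needs correcting beyond the normalization you have already done. A roughly twofold change between days is ordinary for transient transfection, reflecting differences in DNA uptake, cell number and reagent activity. Renilla moving in step with firefly shows that your control is tracking that shared variation. Background is negligible, the readings are in the linear range, and 28 to 33% across three runs is very good agreement.

To combine the runs, divide firefly by Renilla for each well, average the triplicates, and express the mutant relative to the wild type from the same day. Report the mean and standard deviation of those three percentages, ideally showing the individual points. Your sample size is three independent experiments, because the wells within each day are technical replicates.

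If you want a P value, use a paired t test on the log-transformed daily mean firefly/Renilla ratios. That respects the pairing by day and avoids treating a wild type fixed at 100% as an independent group with no variance.

You can report that the mutation reduces promoter activity to about 30% of wild type.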